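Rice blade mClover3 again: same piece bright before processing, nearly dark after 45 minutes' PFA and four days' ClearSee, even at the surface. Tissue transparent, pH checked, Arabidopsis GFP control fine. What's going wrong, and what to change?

Underfixation is my first suspect. In rice blades, mClover3 needs both scraping and about three hours' fixation to survive ClearSee, probably because the waxy surface admits fixative far more slowly than Arabidopsis does.

Scrape the adaxial surface two or three times with a razor, keeping it wet. Cut 5 mm pieces into fresh 4% PFA with 0.1% Silwet L-77. Fix under vacuum for the full three hours, even if they sink, releasing and reapplying it five times initially, then every 15 minutes. Rinse twice in PBS and clear.

To check, image one piece fresh, after fixation and daily during clearing.

1. If it still fades in ClearSee, try 1 to 2 mm strips. Better retention near cut edges suggests poor penetration.
2. If well-fixed strips still fade, clear for only a day or two.
3. If it is dark straight after fixation, wash thoroughly in PBS and recheck, then try fresh, methanol-free 2% PFA.

Failing that, image fresh hand sections or blades scraped thin with a razor. For new constructs, consider mKOκ or tdTomato, which need only 90 minutes' fixation.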